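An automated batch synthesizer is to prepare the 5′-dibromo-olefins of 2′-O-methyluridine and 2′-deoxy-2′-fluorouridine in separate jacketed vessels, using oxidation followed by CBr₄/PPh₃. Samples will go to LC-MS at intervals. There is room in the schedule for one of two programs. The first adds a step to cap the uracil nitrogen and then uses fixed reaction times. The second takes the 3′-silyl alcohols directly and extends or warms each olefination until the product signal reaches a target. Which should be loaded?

The choice follows from where the material goes.

1. At any sampling time, the nucleoside is divided among olefin, precursors that can still become olefin, and material that cannot.
2. Heat and time can draw only on the second share. The attainable yield is therefore at most 100% minus the third share.
3. With their bases unprotected, these two uridines give very little olefin and a highly polar compound, probably through a uracil side reaction. Heat and time don't convert that compound, so it belongs to the third share.
4. Automation leaves this chemistry unchanged. The feedback program would keep waiting for product that isn't coming.
5. The route must therefore change before the loss occurs. The N3-benzoyl sequence gives about 50–55% over oxidation and olefination. Its benzoyl is the likely, though unproven, reason, so all its conditions should be retained.

Load the first program. Benzoylate the 5′-O-DMT, 3′-O-TBDPS nucleosides, detritylate, and oxidize with IBX in acetonitrile for two hours at 85 °C behind shielding. Cool, filter, dry, dose into premixed CBr₄/PPh₃ at 0 °C, and stir for two hours at room temperature.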